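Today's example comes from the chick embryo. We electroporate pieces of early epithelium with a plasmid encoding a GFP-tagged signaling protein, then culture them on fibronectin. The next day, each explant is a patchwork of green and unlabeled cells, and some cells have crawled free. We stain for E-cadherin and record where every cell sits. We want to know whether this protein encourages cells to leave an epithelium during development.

That patchwork looks like a gift, because green and unlabeled cells come from the same embryo and sit in the same dish. But ask what a control has to be. It must show what would have happened without the treatment. An unlabeled cell attached to a green one may be receiving the treatment secondhand.

Imagine that our protein makes a cell slightly more likely to leave, and makes its neighbors much more likely to leave. You look outside the explant, see mostly unlabeled cells and conclude that the protein holds cells in place. In fact, it raised departure in both groups. You have the biology backward.

Here is how to get the direction right. First, electroporate separate explants with GFP alone, matching stage, region, size and the proportion of green cells. This is the step that everything else depends on.

Second, classify every cell in both sets by color and as interior, edge or detached.

Third, divide the number detached by the number counted. Do that for all cells, for green cells and for unlabeled cells.

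Fourth, take test minus control three times: all minus all, green minus green, and unlabeled minus unlabeled. We subtract because the control might have no departures to divide by. The first difference tells you what happened to the tissue, so report it first. The others tell you which cells responded.

Fifth, make the same comparisons for junctional E-cadherin at equivalent positions and identical exposures. Add mesenchymal markers, since cells can begin the transition while keeping E-cadherin.

Sixth, repeat with independent electroporations, calculating the differences for each and letting pilot variability guide how many you need.

Would a change in unlabeled cells prove communication between cells? It would not, because they might have diluted out the plasmid. For that claim, combine separately marked cells that were never electroporated with test or control tissue, and follow the marked cells.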